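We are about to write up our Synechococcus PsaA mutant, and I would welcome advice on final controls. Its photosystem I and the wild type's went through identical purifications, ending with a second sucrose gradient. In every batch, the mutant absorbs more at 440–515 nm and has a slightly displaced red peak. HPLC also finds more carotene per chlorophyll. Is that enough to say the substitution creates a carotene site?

You need one more control. A strain can consistently drag extra loose carotene through purification, and neither repeated batches nor HPLC distinguishes that from a new site.

Scan aliquots of both strains' complexes now. Reband the rest on parallel sucrose gradients in your usual mild buffer, recover the same oligomer, and scan again. Calculate chlorophyll-normalized mutant-minus-wild-type curves for each stage and lay them together.

The red displacement should stay fixed. If it does and the blue excess goes, drop the claim. A dwindling excess needs another gradient, whereas an unchanged one makes integral carotene a credible candidate.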